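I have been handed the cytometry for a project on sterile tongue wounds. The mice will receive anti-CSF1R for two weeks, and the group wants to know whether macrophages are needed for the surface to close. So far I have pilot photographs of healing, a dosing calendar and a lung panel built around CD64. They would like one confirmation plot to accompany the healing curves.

First I need to establish which cells we are removing. In acutely Candida-infected tongue, about four days of blockade takes out Langerin⁺ dendritic cells and leaves Langerin⁻ CD11c⁺MHCII⁺ macrophage-like numbers roughly intact. That evidence is slim, and two weeks without infection could differ, but I clearly cannot assume macrophage clearance.

The lung panel worries me too. Tongue Langerin⁺ cells carry abundant CD64 alongside Zbtb46, so a shrinking CD64 gate could mean lost dendritic cells.

I'll add trypsin to the collagenase IV and DNase I to recover epithelial residents, and skip the gradient. Within live CD45⁺CD11c⁺MHCII⁺ cells, I'll count the four Langerin/CD11b subsets against beads. Wounds attract monocytes, so I need Ly6C and CCR2 to spot newcomers. Macrophages outside that gate need their own count.

I'll request wounded and unwounded mice, each given antibody or isotype, sampled at our actual endpoint. Epithelial sheets will provide an independent Langerin check. If only Langerin⁺ cells disappear, I can't attribute slower healing to missing macrophages, although altered macrophage function would remain possible.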